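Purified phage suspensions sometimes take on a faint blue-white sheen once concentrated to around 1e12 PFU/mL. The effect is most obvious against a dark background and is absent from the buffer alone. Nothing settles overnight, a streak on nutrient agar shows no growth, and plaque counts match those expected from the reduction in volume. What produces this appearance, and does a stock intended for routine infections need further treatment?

The sheen is light scattering by the phage particles themselves, known as Tyndall scattering or opalescence, and the stock needs no further treatment for routine infections.

Virions scatter short wavelengths more strongly than long ones, and at around 1e12 PFU/mL there are enough of them to make this visible. A dark background shows it best because you see mainly scattered light. The same effect makes phage bands look bluish in cesium chloride gradients. Your clean streak, lack of sediment and expected titer all support a healthy, well dispersed preparation.

Ordinary care is sufficient:

- Keep it at 4 °C in the dark, in SM or another buffer that suits the phage.
- Mix gently and change tips at every dilution step, since carryover matters at this concentration.
- Use a working aliquot, and retiter every few months or before experiments needing an accurate multiplicity of infection.

Look again only if it develops clumps, increasing cloudiness or a falling titer.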